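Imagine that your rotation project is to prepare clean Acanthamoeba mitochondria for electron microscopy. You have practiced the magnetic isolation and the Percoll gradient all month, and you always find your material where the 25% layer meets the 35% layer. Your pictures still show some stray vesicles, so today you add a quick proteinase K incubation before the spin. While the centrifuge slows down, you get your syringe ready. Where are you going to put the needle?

Many of you will say the same place, since we trimmed off so little protein. Some will say higher, since the heavy beads may have fallen off. But you should look lower, where 35% meets 50%.

The beads don't determine the interface. Those stray vesicles probably do. Think of corks tied to a stone: cut the strings, and the stone sinks unbroken. Our layers start at roughly 1.07, 1.08 and 1.10 grams per milliliter, so it takes very little to drop a step. The cork explanation is untested, and the evidence for the shift comes from a single strain. That is why you always run an undigested tube alongside.

Here is the whole procedure. Mix Percoll with an equal volume of double-strength buffer, giving 50% in 0.28 molar sucrose, and make the lighter solutions with isotonic buffer. Put in two milliliters of 50%, which catches your band, then two of 35% and four of 25%.

Wash away the protease inhibitors and save your control. Digest the rest for ten minutes at room temperature, with enough enzyme to clip surface proteins while leaving the intermembrane space protected. Chill it, add PMSF to 0.5 millimolar, and add two volumes of cold buffer with inhibitors. Pellet for six minutes at 12,000 g, resuspend gently, and load. Both tubes get an hour at about 42,000 g in swinging buckets at four degrees.

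Now go through the side wall and take two milliliters, expecting the digested band below and the control above. Keep the other interfaces too. Each fraction gets twelve milliliters of isotonic buffer and ten minutes at 15,000 g.

Does lower mean cleaner, or broken? Position can't tell you. Compare mitochondrial and contaminant markers, look for two intact membranes in your micrographs, and estimate purity by dividing mitochondrial area by the area of all cellular material.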